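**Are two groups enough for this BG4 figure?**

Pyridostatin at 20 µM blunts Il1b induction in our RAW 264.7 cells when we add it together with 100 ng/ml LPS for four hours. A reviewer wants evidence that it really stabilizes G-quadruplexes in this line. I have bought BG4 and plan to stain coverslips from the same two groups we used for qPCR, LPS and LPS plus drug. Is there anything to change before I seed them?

**Best answer**

Yes. Build the figure around vehicle versus pyridostatin in cells that never see LPS. Copying the qPCR groups risks a false negative, because simultaneous or earlier LPS can cancel the gain in staining even when the drug still blocks cytokine induction.

Keep your 20 µM and four hours, provided the cells stay viable at that dose with LPS. Outline the nuclei, measure BG4 in each, and divide the drug group's average by the vehicle group's average. Repeat on three separate occasions and look for a value above one every time.

Keep your original groups as extras. The interaction has only narrow support so far, and having all four will reveal whether it occurs in your line. Moving to flow cytometry is unlikely to help, as the increase can vanish there too.

If the reviewer insists on activated cells, give drug or vehicle four hours ahead of LPS and redo the qPCR on that schedule. Otherwise, a positive result lets you claim stabilization in resting cells, without establishing why Il1b falls.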